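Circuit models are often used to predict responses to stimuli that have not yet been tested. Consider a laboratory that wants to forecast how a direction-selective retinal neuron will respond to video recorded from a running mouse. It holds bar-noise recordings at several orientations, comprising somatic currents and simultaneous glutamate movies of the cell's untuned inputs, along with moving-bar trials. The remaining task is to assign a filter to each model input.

Fit every input its own space-time filter from the glutamate movies. Copying one spatial profile from the somatic map can discard the source of tuning, because pooling conceals differences in size, orientation and surround. Even with identical kinetics, these can rival a kinetic gradient.

Average each terminal's responses by bar position and orientation in 20 ms bins, then fit width, elongation, surround and time course. Since support for these mechanisms is theoretical, verify that the summed filters predict withheld motion at several speeds. Before forecasting video responses, equalize each property separately and retain every difference that affects selectivity.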